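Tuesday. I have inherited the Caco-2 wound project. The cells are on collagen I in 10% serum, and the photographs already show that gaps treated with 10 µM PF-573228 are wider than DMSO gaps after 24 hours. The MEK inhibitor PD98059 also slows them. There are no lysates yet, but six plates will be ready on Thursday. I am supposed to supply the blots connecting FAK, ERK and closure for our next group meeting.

My instinct is to predict weaker phospho-ERK, or little change if serum compensates. I need a third possibility. In this line, PF-573228 can drive phospho-ERK up within an hour and leave it near twice vehicle a day later, despite lower FAK phosphorylation and slower closure. Reports from other systems include falls and flat responses, so I will check ours directly.

I'll lyse at one and 24 hours, with DMSO partners, and blot phosphorylated and total forms of both kinases in every arm. Each treated phospho/total ratio gets divided by its partner's. Thursday's scatter will set my replicate number, and tests will be two-sided. My evidence of FAK inhibition will be pY397.

PD98059 needs the same care, because ERK can dip and then rebound past baseline, and FAK phosphorylation can climb. If the sign flips, I'll add intervening harvests and compare closure interval by interval.

If ERK overshoots, I won't call it feedback yet. A dose series and FAK knockdown come first, since this concentration could act off target.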